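What else does your label pick up?

Probes made from group B Streptococcus capsule sugars should reveal B cells with matching antibodies. They also stain other B cells, probably through sialic acid receptors, so counts run high despite the usual decoy controls.

F4/80 staining should reveal macrophages. In cold-exposed mouse brown fat it includes dendritic cells, which probably contribute most of the division signal, and antibody controls cannot tell. In both cases, real labelling of unintended cells slips past routine checks.

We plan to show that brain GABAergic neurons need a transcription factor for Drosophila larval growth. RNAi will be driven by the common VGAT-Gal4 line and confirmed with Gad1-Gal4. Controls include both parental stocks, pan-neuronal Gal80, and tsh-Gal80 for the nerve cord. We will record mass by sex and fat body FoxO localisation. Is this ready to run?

Nothing independently identifies the selected cells, so bystanders that pass the controls will be mistaken for targets. The drivers are our probes, and any brain neuron passes both Gal80 tests, earning false credit for GABAergic ones.

The plan needs additions. These drivers label different, only partly GABA-positive larval populations. VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs) and Gad1-Gal4 doesn't, so apparent confirmation can involve different neurons.

1. Stain both reporter patterns for GABA and Ilp2.
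2. Include Ilp2-Gal4 knockdown, however normal FoxO looks.
3. Repeat VGAT-Gal4 knockdown with Ilp2-LexA and LexAop-Gal80, alongside matched controls.
4. Confirm reporter loss in IPCs, and read restored growth as implicating them.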